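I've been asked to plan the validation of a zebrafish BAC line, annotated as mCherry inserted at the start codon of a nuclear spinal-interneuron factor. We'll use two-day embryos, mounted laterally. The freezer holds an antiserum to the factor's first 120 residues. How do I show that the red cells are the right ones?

Double staining would give two readouts, but possibly of one object, and readouts with a common cause agree even when misleading. Three classic signs of a frail yeast wall can all come from glycerol buildup instead. Here, an antiserum that bound the reporter would make stray red cells look legitimate.

Mouse BAC reporters can keep an in-frame native fragment despite their annotation. In this fish that's only a suspicion. I'll compare transgenics with nontransgenic siblings for cytoplasmic staining that follows mCherry, sequence the junction, and stain cells expressing any fusion. If the antiserum recognises it, overlap is circular, and I'll use in situ probes against native RNA absent from the transgene transcript.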